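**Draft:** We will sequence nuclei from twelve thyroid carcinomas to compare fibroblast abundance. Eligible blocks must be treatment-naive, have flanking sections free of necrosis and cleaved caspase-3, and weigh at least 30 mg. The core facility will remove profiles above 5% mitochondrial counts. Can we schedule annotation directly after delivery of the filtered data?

**Comments:** An automatic exclusion ahead of annotation distorts proportions whenever a real class cannot pass it. In necrotic anaplastic tumors, dying tissue supplies such a class, often rich in malignant cells, which justifies a ceiling near 50% followed by clustering and tissue checks.

Your eligibility criteria exclude both necrosis and apoptosis, so these blocks lack the dying regions needed for that bias. The strict filter is appropriate, and your schedule can stand.

1. Have the core correct ambient RNA and remove doublets.
2. Apply the usual floors, starting near 500 UMIs and 300 genes.
3. Exclude nuclei above 5% mitochondrial counts.
4. Cluster and annotate on delivery, then compare fibroblast fractions.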